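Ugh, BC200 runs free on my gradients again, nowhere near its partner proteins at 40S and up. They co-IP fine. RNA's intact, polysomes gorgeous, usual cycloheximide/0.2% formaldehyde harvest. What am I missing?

Most likely 0.2% formaldehyde is too little. BC200's ribosome contacts are labile, so it can fall off during lysis and spinning while polysomes look perfect.

Try 2% methanol-free formaldehyde in serum-free medium with cycloheximide for ten minutes at room temperature, then quench with 100 mM glycine. Fixed cells resist lysis, so sonicate in lysis buffer on ice (five 10-second pulses, about 30% output). Polysomes survive this, though fixation broadens the peaks. Your cells may differ, so compare 0, 0.5, 1, 2 and 3%, choosing where BC200's share at 40S and up plateaus, or the highest dose that still lyses well.

Check that you're reversing the crosslinks, too. Crosslinked RNA is lost to the phenol interphase, leaving mainly the free pool visible. Give fractions, including leftover heavy ones, proteinase K with SDS and EDTA for an hour at 55°C, then 45 minutes at 70°C, and extract with a spike-in.

Heavy fixation can capture bystanders, so check that eIF3 stays concentrated at 40S and an unrelated small RNA stays light.

If BC200 still won't shift, you may be following different protein pools. Its core RNP is only around 11S, and PABP and SRP9/14 also occupy mRNAs and SRP. IP a partner from pooled top, 40S–80S and polysome fractions, then measure BC200 against input and IgG. To resolve the light RNP, try 5–20% sucrose for about 16 hours at 35,000 rpm in an SW41, alongside deproteinized RNA. Also match the gradient salt to your IP buffer and omit any heparin. Less likely, the co-IP reflects binding after lysis, which UV crosslinking in cells with stringent washes would test.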